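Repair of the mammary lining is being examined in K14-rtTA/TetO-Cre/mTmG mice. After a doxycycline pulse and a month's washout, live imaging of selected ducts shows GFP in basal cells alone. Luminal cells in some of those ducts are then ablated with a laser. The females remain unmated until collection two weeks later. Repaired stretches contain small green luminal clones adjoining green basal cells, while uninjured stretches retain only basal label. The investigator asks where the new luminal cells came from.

**1. These females were never pregnant. Why does that matter?**

K14-rtTA/TetO-Cre can mark luminal cells without doxycycline during pregnancy, which is why small clones found at lactation must be compared with those in never-induced mothers. This chase contains no pregnancy, so that source of label does not apply. The investigator can interpret GFP as an inherited mark in the usual way.

**2. What origin do the observations support?**

They support descent from basal cells. The imaged ducts began with only basal label, and green luminal cells appeared specifically where the lining was destroyed. This fits the known ability of basal cells to produce luminal cells after luminal ablation. The conclusion concerns repair and does not imply that basal cells supply the luminal layer in an undisturbed gland.

**3. How should the contribution be measured?**

Identify luminal cells by K8 staining and position in confocal stacks, so that green basal processes are not miscounted. Divide GFP-positive luminal cells by all luminal cells in repaired and uninjured stretches. Compare those fractions within each mouse, and report the initial basal labeling efficiency alongside them.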